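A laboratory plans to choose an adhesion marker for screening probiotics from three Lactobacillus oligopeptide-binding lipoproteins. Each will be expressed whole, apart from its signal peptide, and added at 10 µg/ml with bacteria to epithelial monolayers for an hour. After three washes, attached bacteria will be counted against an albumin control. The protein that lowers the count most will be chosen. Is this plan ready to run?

Model answer: Each competitor is a nearly complete copy of something that normally sits on one partner and may grip the other. A blocker with affinity for both partners can fasten them together, so the measurement becomes the links it creates minus those it prevents.

Here, a lipoprotein could hold an epithelial cell through its substrate-binding domain and a bacterium through its N-terminal region. The best adhesin might then give the highest count and be discarded first.

The plan is therefore not ready. A full-length Lactobacillus adhesin can reattach to bacteria and raise adhesion tenfold or more at this dose, and removing the signal peptide is no guarantee against it. Test each tagged protein separately on host cells and intact bacteria by flow cytometry, with antibody-only controls. For any that binds both, express the substrate-binding domain alone, and verify that host binding remains while bacterial binding falls to background. Judge that candidate by its fragment, starting at 0.1–10 µg/ml, with the full-length protein and albumin in neighbouring wells.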